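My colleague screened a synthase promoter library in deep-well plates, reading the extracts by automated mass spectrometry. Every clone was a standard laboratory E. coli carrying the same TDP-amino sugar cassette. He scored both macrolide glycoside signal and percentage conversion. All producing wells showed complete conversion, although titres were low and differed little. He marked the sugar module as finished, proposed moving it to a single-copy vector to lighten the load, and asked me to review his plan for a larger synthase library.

The plate lacks the control needed to call that module finished. Sugar genes can depress overall polyketide production without leaving any aglycone behind, so every well could share a severe loss and still score perfect conversion.

He should add triplicate cultures of one clone with and without the cassette. After calibrating both compounds and correcting for recovery, he should divide molar glycoside plus aglycone in the first by molar aglycone in the second. A value near one would support his library.

A value far below one should send him to the host. He should knock out rmlC, wecDE and vioAB where present, sparing rmlA and rmlB, to stop diversion of the shared TDP-sugar precursor. That can be worth around tenfold, so the plate reader's worklist for the mass spectrometer needs extra tenfold and hundredfold dilutions. The estimate rests on limited flask experience and needs checking against the parent in his plates.

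I would drop the single-copy move, which can lower titre while the drains remain. He should try more cassette copies after the knockouts, then return to the synthase, ranking clones by absolute glycoside titre.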